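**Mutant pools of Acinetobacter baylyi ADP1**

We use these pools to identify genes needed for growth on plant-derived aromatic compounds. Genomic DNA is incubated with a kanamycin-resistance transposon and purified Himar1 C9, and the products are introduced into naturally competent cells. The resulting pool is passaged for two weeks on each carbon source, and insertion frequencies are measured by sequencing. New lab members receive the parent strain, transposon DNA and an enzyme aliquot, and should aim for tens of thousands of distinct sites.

Use C9 as supplied. Its high activity can become a liability when cells must propagate the transposase gene and transposon on one replicating plasmid, where leaky expression can cause cumulative losses. Hosts that cannot sustain such a construct call for E137K with promoter and riboswitch control. In this procedure, the enzyme is a purified protein acting in a tube. The cells never receive its gene, so even two weeks of passage gives no reason to weaken it.

1. **Prepare high-molecular-weight DNA from the parent strain.** Long flanking regions help each insertion recombine into the chromosome.

2. **Run several independent C9 reactions and one without enzyme.** High activity increases the number of marked fragments, while the control reveals resistance arising without transposition.

3. **Clean up the DNA and repair it with T4 DNA polymerase, nucleotides and ligase.** Transposition leaves short single-stranded gaps at the junctions, which should be closed before uptake.

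4. **Transform a small portion and plate on kanamycin.** The colony count tells you how many transformations and plates the full library will need.

5. **Scale up, keeping recovery brief.** Cells need time to express resistance, but prolonged growth multiplies siblings. Collect several times as many colonies as the number of sites you want.

6. **Harvest and freeze each batch promptly.** Further growth would deplete slow-growing mutants before the experiment begins.

7. **Sequence and count unique transposon-chromosome junctions.** Colony numbers overstate diversity. Add independent batches until the count levels off, and subsample the reads to make sure that sequencing depth is not the limit.

8. **Start replicate selections from the combined pool.** Save a starting sample, include a reference carbon source, and transfer at least a hundred cells per mutant on average. These precautions help separate substrate-specific defects from general slow growth and chance loss.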